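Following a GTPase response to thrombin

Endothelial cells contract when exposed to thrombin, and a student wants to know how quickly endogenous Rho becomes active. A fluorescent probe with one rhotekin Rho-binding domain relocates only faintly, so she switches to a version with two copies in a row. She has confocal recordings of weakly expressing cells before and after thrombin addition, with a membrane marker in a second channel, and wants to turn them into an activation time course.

Repeating a binding domain causes trouble when it places the probe on the membrane before any stimulus. This happens with two directly joined Cdc42-binding CRIB domains from WASp, even under a weak promoter, and is partly prevented by a sandwich or dimericTomato design. The student's probe, however, uses rhotekin, for which repetition is an effective way to strengthen relocation. She can keep her construct and analyze the recordings as planned.

1. Draw a cytosolic region in each cell, avoiding the nucleus and the moving edge, and subtract background from every frame.
2. Average the frames preceding thrombin to obtain the starting intensity.
3. Calculate percentage depletion at each later time as 100 × (1 − after/before).
4. Verify that the membrane-to-cytosol ratio climbs as the cytosol dims. Because these cells contract, use the membrane marker to exclude changes caused by shape alone.
5. Plot depletion against time for each cell and read off the time to half of the peak.

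Relocation that passes these checks can be read as Rho activation.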